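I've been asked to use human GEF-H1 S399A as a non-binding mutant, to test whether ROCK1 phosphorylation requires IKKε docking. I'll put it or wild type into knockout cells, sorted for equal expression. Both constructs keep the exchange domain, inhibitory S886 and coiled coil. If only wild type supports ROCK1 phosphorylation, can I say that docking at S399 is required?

The usual objection would be too little mutant protein, but the sorting covers that. What remains is that I'm borrowing a supposedly selective variant without testing what it spares. Functions with common supports tend to fail together. Starved Zymomonas bacteria lacking ATP synthase's catalytic part also, inexplicably, make ATP poorly by other routes, which can exaggerate the synthase's contribution. Likewise, I could credit docking with the effects of shutting down GEF-H1 altogether.

So I couldn't say it. S399A removes IKKε binding indirectly, through increased inhibitory phosphorylation at S886. S399A alone can support some ROCK1 phosphorylation, while S399A/S886A binds again yet induces little, so binding and signalling need separate readouts. I'll add S886A and the double, measure phospho-S886 and IKKε per precipitated bait in all four lines, and compare the double with S886A before attributing anything to a contact at S399.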